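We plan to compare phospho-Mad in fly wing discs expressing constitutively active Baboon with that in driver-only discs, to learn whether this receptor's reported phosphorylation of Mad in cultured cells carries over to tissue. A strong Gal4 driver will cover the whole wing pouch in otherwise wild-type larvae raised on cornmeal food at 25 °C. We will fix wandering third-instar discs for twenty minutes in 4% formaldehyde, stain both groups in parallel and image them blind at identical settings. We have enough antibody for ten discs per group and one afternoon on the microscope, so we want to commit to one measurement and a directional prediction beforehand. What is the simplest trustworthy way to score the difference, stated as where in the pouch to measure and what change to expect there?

The obvious choice is to look for an increase in the lateral pouch, where endogenous phospho-Mad is low. That requires Baboon to phosphorylate Mad appreciably in these cells. However, the discs retain Smad2, its preferred substrate, which could outcompete Mad, so the lateral signal may barely move.

An opposing effect is also plausible. Activated Baboon associates with Punt, the type II receptor that Thickveins needs to transmit Dpp signals. Strong overexpression could tie up Punt and reduce phospho-Mad where Dpp signalling is greatest, near the anteroposterior boundary.

The choice turns on the sizes of these effects. Suppose the normal central signal is 100, the lateral signal is 10, and Baboon adds 5 everywhere while halving Dpp signalling. The centre becomes 50 + 5 = 55, while the edge remains 5 + 5 = 10. If Baboon instead adds 25, these become 75 and 30, and the lateral rise is proportionally clearer. These assumed values cannot settle the matter, although the central fall survives both cases, and intact Smad2 with a strong driver favours weak direct phosphorylation alongside substantial competition.

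Assuming 20% variation between discs, ten per group gives a standard error for the difference of 20% × √(2/10) ≈ 9%. A fall of a third in the bright stripes should then be detectable, whereas a small lateral gain could disappear into background. Parallel staining and blind, identical imaging already address the main technical biases.

The measurement to commit to is mean phospho-Mad in a central band spanning both stripes beside the anteroposterior boundary, one value per disc, with a predicted decrease relative to driver-only discs. The band should be placed by anatomy as a fixed fraction of pouch width, since Baboon may enlarge the disc and the stripes may fade.

Confidence in that direction is moderate, roughly two chances in three. A decrease would show net interference with BMP signalling, without excluding some direct phosphorylation of Mad by Baboon.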